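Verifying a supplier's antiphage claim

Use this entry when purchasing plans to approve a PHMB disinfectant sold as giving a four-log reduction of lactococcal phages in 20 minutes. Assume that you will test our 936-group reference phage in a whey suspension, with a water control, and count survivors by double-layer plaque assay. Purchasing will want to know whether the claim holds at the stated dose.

1. Test doses around the supplier's, sampling at 2, 10, 20 and 30 minutes. Expect PHMB titers to fluctuate, so an isolated low reading could wrongly support the claim.

2. Transfer 20 µL samples into 980 µL neutralizer. Also seed neutralized disinfectant and water equally with phage, because residual PHMB may suppress plaques. If the disinfectant yields clearly fewer, improve neutralization and repeat.

3. Plate serial tenfold dilutions past the first expected blank. Stopping early can conceal disagreement.

4. Calculate PFU/mL = plaques × 50 ÷ (mL plated × fractional dilution) for each dilution. Averaging would erase the differences you need to see.

5. If titers rebound or conflict beyond control scatter, suspect clumping, which could inflate apparent kill. Record only minimum survival, using the highest well-supported titer at 20 or 30 minutes, since later survivors also outlasted the claimed time.

6. Otherwise, record log₁₀(control titer ÷ treated titer) as a reduction in plaque-forming units, which is what the assay measures.

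7. Reject the claim if survivors at the stated dose clearly exceed 0.01% of the water control.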